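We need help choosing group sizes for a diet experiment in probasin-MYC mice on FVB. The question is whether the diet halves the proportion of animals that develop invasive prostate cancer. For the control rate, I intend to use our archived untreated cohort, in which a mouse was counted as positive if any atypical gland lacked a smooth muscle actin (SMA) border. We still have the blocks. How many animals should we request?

In these mice, cribriform precursors often lose their smooth muscle while basal cells are still present. Your archived rate therefore probably includes animals without invasion, and an inflated baseline would leave the experiment underpowered.

Rescore before calculating. Stain neighboring sections with H&E, for SMA, and for p63 or keratin 5, verifying basal staining in benign glands. Count unequivocal carcinoma only where glands infiltrate stroma or fat and show no basal cells on two levels. Exclude confined cribriform glands that retain any. Tally small buds entering stroma separately as apparent microinvasion, noting basal status. Accept mild nuclei in these buds, which are less atypical than intraepithelial neoplasia.

Choose your primary endpoint now, because microinvasion can be common while unequivocal carcinoma is rare. No established correction factor can replace your own rescoring.

With the corrected control proportion p and the target q = p/2, you need roughly n = 7.85[p(1 − p) + q(1 − q)]/(p − q)² mice per group for 80% power at two-sided 5% significance. Allow extra for losses, and score the new cohort identically at the same age.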